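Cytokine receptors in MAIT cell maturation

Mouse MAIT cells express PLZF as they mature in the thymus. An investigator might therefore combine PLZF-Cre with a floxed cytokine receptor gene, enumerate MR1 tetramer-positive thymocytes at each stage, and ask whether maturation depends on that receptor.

The customary reading equates unchanged counts with an unnecessary gene, but this presumes that the receptor is gone. In the related iNKT lineage, PLZF-Cre removes Il2rb belatedly and partially, some protein survives, and the germline defect fails to appear. MAIT cells need their own check. Stain the receptor in a few mutants and Cre-negative littermates, calculating (mutant − background) / (control − background) for every stage. If almost all cells are negative before the step under study, accept the counts as a knockout result. If receptor lingers, try CD4-Cre and repeat the staining.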